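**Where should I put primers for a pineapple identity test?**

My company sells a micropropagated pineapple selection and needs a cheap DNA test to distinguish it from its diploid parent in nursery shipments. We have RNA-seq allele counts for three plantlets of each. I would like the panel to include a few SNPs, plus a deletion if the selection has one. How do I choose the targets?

**Best answer:** Scan each plantlet separately against the parent for runs of neighboring genes where heterozygous sites lose an allele, wholly or partly. Keep runs found only once. Micropropagated plants can be chimeric or carry different deletions, so insisting on three matching samples could discard the deletion most of your stock carries.

Genotype each region in DNA from dozens of plants and several tissues, with parental controls, and confirm copy number. A deletion that varies would wrongly reject genuine plants, so base identity on independently validated SNPs shared by every replicate and absent from related cultivars.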